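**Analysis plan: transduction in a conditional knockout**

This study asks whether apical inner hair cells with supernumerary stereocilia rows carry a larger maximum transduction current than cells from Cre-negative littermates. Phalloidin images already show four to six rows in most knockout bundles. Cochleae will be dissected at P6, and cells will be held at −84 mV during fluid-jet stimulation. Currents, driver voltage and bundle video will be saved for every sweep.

**Rationale.** Escalating a sinusoid can disrupt these bundles before full recruitment, whereas low drives may leave rows understimulated. Both errors could mask a genotype effect, so additional current will be sought with an offset.

**Acquisition.** Each sweep will contain matching five-cycle, 50 Hz bursts flanking a 100 ms excitatory step. Pilots will establish damaging drives and one second-burst timing for both groups. Burst amplitude will be frozen at the current plateau or the safe limit, whichever comes first. The step will rise from one quarter of peak drive until the second response stabilizes, provided the bundle stays cohesive.

**Outcomes.** We will report each burst's mean peak-to-peak current (I1, I2) and R = I2/I1. Genotypes will be compared on R and on each cell's largest reproducible current. R above one will suggest incomplete recruitment by the sinusoid. Unsaturated responses will be labeled lower bounds.

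**Exclusions.** Video and a closing small stimulus will identify row separation or persistent current loss, and affected sweeps will be removed.

**Limitations.** Prior support is slight and the settings are provisional. Sweeps lacking the step will test for repetition effects. Added current will not establish channel location.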